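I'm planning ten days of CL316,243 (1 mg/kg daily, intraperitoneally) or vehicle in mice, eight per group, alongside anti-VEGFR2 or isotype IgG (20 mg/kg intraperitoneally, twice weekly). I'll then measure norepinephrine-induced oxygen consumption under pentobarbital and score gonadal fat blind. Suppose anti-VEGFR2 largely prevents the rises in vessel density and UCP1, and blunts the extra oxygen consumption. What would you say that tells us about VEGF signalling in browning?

Because the antibody acts throughout the body, it could reduce food intake or alter body composition, changing browning and metabolic rate indirectly. To largely abolish UCP1 induction, however, that would probably require marked undereating or illness, which is unlikely over ten days at this ordinary dose. CL316,243 also stimulates adipocytes directly, bypassing any fall in sympathetic drive, and modest food restriction does not generally prevent beiging. The antibody-plus-vehicle group, together with weight and intake records, would reveal a substantial disturbance.

A second concern is where the oxygen is consumed. The norepinephrine response includes a large contribution from classical brown fat, whose blood supply may also be affected. This could explain a considerable share of the metabolic blunting, but it would not explain the loss of UCP1 measured in gonadal fat itself.

The result would therefore support the conclusion that VEGFR2 signalling is required for the full angiogenic and browning response to β3 stimulation, and contributes to the accompanying gain in whole-body thermogenic capacity. An endothelial site of action is the likeliest reading. The experiment would not distinguish improved perfusion from endothelial paracrine signals, or assign the extra oxygen consumption specifically to gonadal fat.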